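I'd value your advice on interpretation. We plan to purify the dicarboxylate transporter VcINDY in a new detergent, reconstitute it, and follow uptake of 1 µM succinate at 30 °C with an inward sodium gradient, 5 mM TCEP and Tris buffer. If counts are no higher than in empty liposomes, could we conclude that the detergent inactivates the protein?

Your substrate will be heavily outnumbered by a helper with similar chemical groups. A poor competitor can win through sheer abundance. In sugar chemistry, for instance, pyridine used as solvent can attack an activated sugar and consume material meant for the product.

Here the helper is TCEP, whose three carboxylates probably let it engage the succinate site, bulky though it is. Healthy protein would give your flat result too, and you might discard a useful detergent.

So no: 5 mM TCEP is itself enough to abolish VcINDY uptake. Replace it with 5 mM β-mercaptoethanol or reduce it to 0.5 mM, check the final pH, and include protein purified in your usual detergent. Suspect the new one only if that control transports and the new preparation does not.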